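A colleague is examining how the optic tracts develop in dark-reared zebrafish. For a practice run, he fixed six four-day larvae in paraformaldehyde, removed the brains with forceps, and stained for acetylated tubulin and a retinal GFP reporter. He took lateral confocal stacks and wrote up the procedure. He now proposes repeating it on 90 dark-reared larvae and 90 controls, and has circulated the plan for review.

Hand dissection suits six larvae, but 180 would consume about fifteen hours. He should change fixative so that brains can be released together. Fix anesthetized larvae for several hours in 2% trichloroacetic acid in PBST (PBS, 1% Triton X-100), wash, and digest with 1 mg/mL collagenase in PBS for 10–20 minutes, rocking. Wash when breakup begins, then swirl gently to separate brains from bodies. Both markers remain detectable by antibody, though bright-field detail and some antigens suffer. Equivalence to dissection is unproven, so he should first confirm that the optic tracts stay continuous.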